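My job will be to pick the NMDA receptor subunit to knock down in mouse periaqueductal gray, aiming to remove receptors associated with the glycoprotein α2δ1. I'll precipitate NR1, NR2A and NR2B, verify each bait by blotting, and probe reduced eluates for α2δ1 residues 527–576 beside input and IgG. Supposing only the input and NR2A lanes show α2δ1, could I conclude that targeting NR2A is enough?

Failed pull-downs would be most people's first thought, but the bait blots cover that. What bothers me is resting two negatives on one epitope when each partner may hold a different version of the protein. A version with its epitope shielded gives no signal however plentiful it is. I remember that one alpha-synuclein antibody makes nerve endings seem bare when they still hold protein, possibly because clumping conceals its target.

My blank lanes could be equally deceptive, and I'd spare NR2B receptors that carry α2δ1. Besides, assembled receptors contain NR1, so NR2A without NR1 makes little sense.

I couldn't conclude it, then. In this tissue the internal antibody can make a shared association look NR2A-specific, perhaps because the pools are glycosylated differently. I'll put every eluate on replicate blots for the α2 N terminus and δ1, with the same controls. If both reproducibly beat IgG in the NR2B precipitate, NR2B stays on my list.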